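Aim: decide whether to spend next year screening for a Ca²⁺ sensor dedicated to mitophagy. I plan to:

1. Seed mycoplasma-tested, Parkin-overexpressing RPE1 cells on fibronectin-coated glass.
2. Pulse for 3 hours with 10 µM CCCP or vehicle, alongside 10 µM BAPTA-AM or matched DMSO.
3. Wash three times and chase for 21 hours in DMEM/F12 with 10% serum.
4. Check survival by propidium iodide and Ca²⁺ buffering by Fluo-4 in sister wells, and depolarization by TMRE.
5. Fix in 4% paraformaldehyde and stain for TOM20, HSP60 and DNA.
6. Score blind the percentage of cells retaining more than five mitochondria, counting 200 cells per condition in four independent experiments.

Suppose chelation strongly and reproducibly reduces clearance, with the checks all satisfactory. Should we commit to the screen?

A year of screening would rest on two inferences: that BAPTA-AM acts through calcium, and that the affected step belongs specifically to mitophagy. Your checks deal well with simpler explanations. Propidium iodide makes widespread death unlikely, and TMRE shows that the chelator has not prevented depolarization. Staining HSP60 alongside TOM20 guards against mistaking proteasomal loss of outer membrane proteins for organelle clearance. Parkin overexpression limits how far the result generalizes, but applies equally to both arms.

The DMSO comparison is weaker, because the treated cells differ in much more than free calcium. They accumulate the chelator, potentially far above the applied concentration, and ester hydrolysis releases formaldehyde and acetate. BAPTA also binds zinc and iron, and may interfere with proteins independently of calcium. Any added metabolic burden matters especially under CCCP, when cells depend on glycolysis for the ATP that ubiquitination and autophagy require. A living, depolarized cell could therefore fail to clear mitochondria for unrelated reasons. Fluo-4 confirms that buffering occurred, but cannot show that buffering caused the failure.

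Even a true calcium requirement need not imply a dedicated sensor. Autophagosome formation and lysosomal fusion both involve calcium, and your endpoint lies downstream of both. Washing does not confine the effect to early mitochondrial signalling, because the hydrolysed chelator is trapped and can persist into the chase. A general autophagy block would give the same result, and your screen might simply rediscover shared machinery.

I would not commit on this result alone, and would first add two comparisons. Run a closely related AM ester with much weaker calcium affinity, confirming comparable loading and little buffering. Then test whether the same BAPTA-AM exposure blocks general autophagy, using Torin-induced LC3 flux with and without bafilomycin. If the analogue spares clearance and general flux stays intact, the screen becomes a reasonable gamble. I am confident that the present design risks a misleading yes, though I cannot say which alternative explanation is likelier.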